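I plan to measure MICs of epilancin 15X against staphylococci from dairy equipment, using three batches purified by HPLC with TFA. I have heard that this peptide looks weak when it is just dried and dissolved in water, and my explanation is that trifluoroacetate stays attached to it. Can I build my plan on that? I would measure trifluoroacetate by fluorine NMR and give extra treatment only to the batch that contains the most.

Treat all three batches alike by lyophilizing each from 2 mM HCl at least three times. Then dissolve them in sterile water and measure their concentrations before setting up the MICs. Epilancin 15X gives much lower MICs after this treatment than after drying alone.

Retained trifluoroacetate is the likely explanation, but the acid could also improve solubility or disperse aggregates. Fluorine NMR can tell you whether trifluoroacetate is gone, yet a lower signal does not guarantee full potency. Build your plan on the treatment, which is known to work, and exempt no batch.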